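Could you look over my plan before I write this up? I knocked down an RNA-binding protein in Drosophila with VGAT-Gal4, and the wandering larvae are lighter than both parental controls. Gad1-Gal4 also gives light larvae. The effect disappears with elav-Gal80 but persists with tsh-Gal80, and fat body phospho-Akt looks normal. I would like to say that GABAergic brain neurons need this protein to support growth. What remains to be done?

Test the insulin-producing cells (IPCs) first. The common VGAT-Gal4 labels these growth-regulating neurons, whereas Gad1-Gal4 does not. The two larval patterns differ and are only partly GABA-positive, so your crosses could be light for different reasons. IPCs are brain neurons, which fits both Gal80 results. Normal phospho-Akt cannot clear them, because they appear able to affect size independently of insulin-like peptides.

1. Cross both drivers to a reporter and stain for Ilp2 and GABA, including the stage when weights first diverge.
2. Run an Ilp2-Gal4 knockdown alongside them, weighing the sexes separately. Light larvae implicate IPCs, although this driver also weakly labels some nerve cord neurons.
3. Combine VGAT-Gal4 and your RNAi with Ilp2-LexA and LexAop-Gal80. Compare knockdown against matched controls with and without this protection.
4. Stain for your protein in IPCs, since incomplete protection can mimic a second site.

Full rescue implicates IPCs, partial rescue suggests several sites, and no rescue points elsewhere. Write "required in Gad1-Gal4-expressing cells" until an intersection validated by GABA staining identifies the responsible subset.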